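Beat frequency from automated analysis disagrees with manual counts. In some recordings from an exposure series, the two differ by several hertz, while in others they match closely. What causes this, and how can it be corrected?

The likeliest cause is that the software sometimes picks the wrong spectral peak. An asymmetric ciliary stroke produces harmonics, and exposure can weaken the true signal until a harmonic, drift or noise wins.

Plot automated against manual values for identical small regions, then inspect the spectra of the outliers. Values near double the manual count indicate harmonics, so select the fundamental when a convincing peak sits at half the reported frequency. Low values suggest drift or moving mucus, which washing, registration and detrending will reduce. The same frequency recurring in cell-free areas means vibration or lamp flicker. Also check that the search band, typically 2 to 30 Hz, includes your slowest cilia. If outliers cluster at potentially lethal doses, check viability before trusting their frequency or active area, since the software may be scoring debris.

If matched regions agree, the problem is sampling. People count conspicuous, vigorous cilia, whereas software averages the field, so they diverge as exposure makes beating patchy. Mask inactive pixels, count randomly chosen regions and report median frequency alongside active area.

If errors follow recording sessions, check the actual frame rate against the value used in analysis. Aim for at least 100 fps for three to five seconds.

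Settle disputed recordings with a kymograph, timing ten cycles while blinded to dose. Then rerun the whole series with one set of settings, aiming for agreement within about 1 Hz.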